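A parasitologist testing whether potassium chloride protects cells from amoebae would naturally assume that sodium chloride does nothing. At high doses, however, it also blocks most killing, possibly through osmotic or ion channel effects, and a real preference for potassium disappears from view.

A toxicologist likewise trusts the repair inhibitors that are added to make DNA damage measurable. In differentiated airway cultures, for unknown reasons, the standard dose raises damage in the controls, leaving less room to detect a test chemical. In each case, the reference has consumed part of the scale.

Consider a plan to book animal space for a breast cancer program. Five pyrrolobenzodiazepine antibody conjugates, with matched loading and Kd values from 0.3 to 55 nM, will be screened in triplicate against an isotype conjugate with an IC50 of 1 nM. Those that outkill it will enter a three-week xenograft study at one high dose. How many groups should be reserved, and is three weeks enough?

The group count depends on a screen whose reference is lethal, and which may therefore have no scale left for a true effect. Like the sodium salt and the inhibitors, the isotype moves the readout unaided. It halves viability when the weakest binder occupies about 2% of its antigen, which is probably why such binders can fail the screen. Evidence from a few antibodies indicates that they can nevertheless control tumors best.

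Lowering the dose helps with salts and inhibitors, but in this culture assay it only reduces occupancy further. Book instead for every conjugate that retains specific binding and internalizes. If all five qualify, these and the isotype at three doses, spaced threefold, make eighteen groups, plus vehicle. Reserve six to seven weeks to reveal regrowth, and schedule blood sampling over at least three, since clearance can look identical in the first. Select on durable low-dose control and tolerability.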